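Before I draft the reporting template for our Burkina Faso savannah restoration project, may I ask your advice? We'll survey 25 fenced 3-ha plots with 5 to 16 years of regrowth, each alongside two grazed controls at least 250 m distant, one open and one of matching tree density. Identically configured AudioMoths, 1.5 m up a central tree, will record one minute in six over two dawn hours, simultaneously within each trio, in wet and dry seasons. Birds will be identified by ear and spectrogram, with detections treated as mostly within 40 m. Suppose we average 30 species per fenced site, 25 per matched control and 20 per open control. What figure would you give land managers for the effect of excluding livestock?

A fence helps birds largely by letting vegetation recover. With livestock out, saplings survive, trees fill in, and grass and shrubs provide food and cover. Tree density is therefore one of the things the fence changes, and your two controls answer different questions. The open control represents what the land would be like had grazing continued. The matched control holds tree density constant, so comparing against it removes the part of the benefit that comes through having more trees.

So I'd give managers 30 minus 20: about 10 more species detected per site, or 50% more, after 5 to 16 years of exclusion. That assumes the fenced plots started out like the open controls, which the site histories should tell you. Recording each trio simultaneously with identical equipment makes it a fair comparison, and I'd attach a 95% confidence interval from the 25 paired differences.

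The five-species advantage over matched controls, or 20%, belongs on a second line, as what fenced plots offer beyond grazed land with equally many trees, plausibly through their understorey. The other five species are associated with tree density, although that split is only approximate. Using the matched comparison as the headline would halve the estimated benefit.

For the template, I'd write: "Fenced regrowth averaged 10 more bird species per recording point than open grazed land, and five more than similarly wooded grazed land."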